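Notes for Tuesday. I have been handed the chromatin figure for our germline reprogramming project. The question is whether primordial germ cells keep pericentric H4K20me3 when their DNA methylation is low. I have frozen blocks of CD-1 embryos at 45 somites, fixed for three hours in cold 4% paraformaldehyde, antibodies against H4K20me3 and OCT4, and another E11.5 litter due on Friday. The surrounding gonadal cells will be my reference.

What would a dark germ cell tell me? With routine staining, very little. At this age H4K20me3 can seem to vanish from germ cells even though some remains, and my somatic reference would still look perfect. Citrate retrieval is no safeguard, since the false loss can persist in retrieved paraffin sections.

So I need more fixation. After thawing and a PBS wash, I will give the sections 30 minutes at 37 °C in 4% paraformaldehyde, then rinse, block and incubate with both antibodies overnight at 4 °C. Support for this step is thin and qualitative, so an adjacent slide gets ten minutes at room temperature for comparison.

I must keep Friday's litter unfixed, because drying-down nuclear spreads need fresh cells and will be my more consistent check. In each preparation I will hold the imaging settings constant and measure both whole nuclei and signal over dense DAPI. I expect a clear reduction with some mark remaining. I will write "lost" only if the post-fixed sections and the spreads both say so.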